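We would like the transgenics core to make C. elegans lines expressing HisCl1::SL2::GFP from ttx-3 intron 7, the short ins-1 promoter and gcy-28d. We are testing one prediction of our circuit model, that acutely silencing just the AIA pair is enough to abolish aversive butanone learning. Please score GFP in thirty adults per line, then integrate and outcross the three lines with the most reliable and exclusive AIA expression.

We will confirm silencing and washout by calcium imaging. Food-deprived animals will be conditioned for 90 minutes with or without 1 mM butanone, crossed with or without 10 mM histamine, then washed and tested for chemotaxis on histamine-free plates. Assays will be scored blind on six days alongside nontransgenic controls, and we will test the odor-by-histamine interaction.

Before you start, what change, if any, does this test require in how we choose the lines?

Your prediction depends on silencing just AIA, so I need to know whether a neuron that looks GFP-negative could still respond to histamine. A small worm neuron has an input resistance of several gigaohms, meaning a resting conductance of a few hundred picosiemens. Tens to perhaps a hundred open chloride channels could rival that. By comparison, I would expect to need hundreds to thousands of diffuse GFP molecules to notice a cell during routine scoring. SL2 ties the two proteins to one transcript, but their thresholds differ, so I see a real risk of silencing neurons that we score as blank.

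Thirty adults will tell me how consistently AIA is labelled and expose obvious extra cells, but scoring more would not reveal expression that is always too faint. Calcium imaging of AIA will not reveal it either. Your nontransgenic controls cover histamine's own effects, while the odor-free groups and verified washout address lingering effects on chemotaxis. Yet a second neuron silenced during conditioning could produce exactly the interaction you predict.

Still, that is a limit on interpreting a defect with any driver, and passing over a clean line for a visibly broader one would add the very cells we want to avoid. The practical question is whether choosing the cleanest lines could make the test unfair to your model.

It could if they looked clean only because they expressed too little channel, but you will confirm silencing by calcium imaging. It could also if the model said merely that AIA takes part in learning, since a parallel pathway might conceal its contribution. Your model makes the stronger claim that losing AIA activity alone abolishes learning. Intact learning with AIA demonstrably silent would be a valid refutation, and a histamine-dependent loss in three independent, restricted lines would be good support.

I see no change that this test requires. We will integrate and outcross the three most reliable and exclusive AIA lines as you asked, with the usual check that their GFP patterns hold after integration.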